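A biologist studying how human cells swallow bacteriophages might reasonably assume that an acid wash cleans the cells' exterior. For a phage that grips the surface sugar polysialic acid, it may not. Some particles hang on, and when the cells are broken open, they join the count of those that got inside.

A chemist studying neuromelanin, a dark brain pigment, can be similarly misled. The washed pigment barely dissolves, so traces of loosely attached compounds stand out in its spectrum and are taken for parts of it. Neither measurement distinguishes what is incorporated from what came along.

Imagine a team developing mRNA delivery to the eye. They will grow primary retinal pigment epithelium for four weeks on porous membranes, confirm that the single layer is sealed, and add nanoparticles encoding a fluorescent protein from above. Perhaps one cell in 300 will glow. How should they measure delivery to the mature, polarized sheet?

This time the hangers-on could be entire cells. Primary cultures can carry strays on top that lack the sheet's distinct upper and lower faces, and so may expose receptors normally hidden below. A leak test misses them. As with the pigment, the real signal is so small that a little company could swamp it, making an ineffective formulation look promising. The evidence comes from tonsil cultures and is qualitative, so in retinal cells this is a possibility to test.

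The test is to look from the side. The team should stain nuclei, cell outlines and the junction protein ZO-1, then take confocal slices no more than a micrometre apart. Two perpendicular side views should show whether each glowing cell shares its neighbours' belt of junctions or rests above it, and each kind needs its own count. Simply discounting the outsiders, as one does with surface phage, would be premature, because epithelia can evict cells after entry. The team should first see whether undosed cultures carry as many, whether positives lie within the sheet at earlier times, and whether surface washes contain shed glowing cells.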